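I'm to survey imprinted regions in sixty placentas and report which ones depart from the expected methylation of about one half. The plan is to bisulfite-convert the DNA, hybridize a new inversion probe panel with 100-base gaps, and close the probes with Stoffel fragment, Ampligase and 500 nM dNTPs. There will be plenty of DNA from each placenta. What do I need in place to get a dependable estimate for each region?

My estimates need reads that actually contain placental sequence, and a strong library could be mostly empty circles. At 500 nM dNTPs, the share carrying inserts can be lower than at 5–50 nM. Not every lab finds that, so I'll test it on one placenta.

My starting point will be 50 nM, filling for 16 hours at 50 °C, with 5 and 500 nM alongside, all in duplicate. After sequencing, I'll downsample to equal depth and compare insert fraction and regions covered. The sixty placentas will get whichever level does best on both.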